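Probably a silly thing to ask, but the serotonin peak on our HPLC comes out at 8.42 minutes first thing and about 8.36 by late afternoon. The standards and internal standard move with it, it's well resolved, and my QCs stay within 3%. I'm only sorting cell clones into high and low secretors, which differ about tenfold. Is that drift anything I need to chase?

No, that drift isn't worth chasing. It's 0.06 minutes, or about 0.7%, and most likely reflects the room and column warming through the day. Your standards move with the peak, resolution is good, and 3% error can't blur a tenfold difference.

Just make sure the integration window covers both times, or identify the peak relative to the internal standard, and carry on sorting clones. I'd only look again if the peak began merging with a neighbor, the QCs started failing, or retention kept falling from day to day without resetting each morning.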